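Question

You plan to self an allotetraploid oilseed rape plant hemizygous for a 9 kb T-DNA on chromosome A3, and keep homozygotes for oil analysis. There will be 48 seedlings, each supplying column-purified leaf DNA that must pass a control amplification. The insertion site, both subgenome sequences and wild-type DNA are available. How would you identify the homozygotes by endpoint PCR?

Model answer

Inhibitors in leaf extracts are the usual concern, but purification and the control amplification cover that.

The weaker point is recognising an allele by product length in a genome containing related sequences. Whenever relatives share a size, they get counted as the one being sought. In small-RNA sequencing of LCMV-infected tissue, for example, fragments probably from viral messenger RNA ends fall within the size window of silencing RNAs and can inflate their tally.

Here a junction PCR would detect the insertion and a flanking PCR the intact site, whose C-subgenome homeolog may yield an equally long product. A perfectly matched target can outcompete that copy, so wild-type DNA may give a clean read. In homozygotes, however, both targets are too long to amplify, and the homeolog can take over. The wanted plants would be discarded as hemizygotes.

I would therefore align the copies, put the flanking primers' 3' ends on distinguishing bases, and leave further differences inside the amplicon. I would then sequence that product from the two-band seedlings themselves. A3 sequence supports hemizygosity. Homeolog sequence marks a probable homozygote, which should lose the band with more selective primers while hemizygous siblings keep it. If the products all match A3 and no homozygotes appear, where about twelve are expected, I would suspect an abnormal insertion and choose another.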